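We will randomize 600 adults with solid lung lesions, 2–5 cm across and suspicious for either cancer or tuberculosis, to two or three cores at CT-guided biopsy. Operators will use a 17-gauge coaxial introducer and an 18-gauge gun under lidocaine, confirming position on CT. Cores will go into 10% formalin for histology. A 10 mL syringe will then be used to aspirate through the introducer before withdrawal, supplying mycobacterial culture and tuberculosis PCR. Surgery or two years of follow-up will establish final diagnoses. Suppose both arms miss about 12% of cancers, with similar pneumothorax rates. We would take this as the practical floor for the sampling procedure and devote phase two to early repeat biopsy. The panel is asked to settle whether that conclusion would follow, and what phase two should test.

Equal miss rates would tell me about the third core, but how much? Assuming half the patients have cancer, I have 150 cancers and 18 misses per arm, with a 95% interval on the difference of about seven points either way. A useful gain could hide there. Still, if cores failed independently, 12% missed with two would fall to about 4% with three. A plateau would suggest that failures are shared, as I would expect for cores taken through one introducer.

Does that make them irreducible? Gross targeting errors should be uncommon in 2–5 cm lesions with CT confirmation, and two years of follow-up should expose most missed cancers. But a correctly placed needle can still cut necrosis, fibrosis or inflammation beside viable tumor. Both arms also look for cancer only by core histology. The aspirate goes entirely to microbiology, so any malignant cells in it go unseen. The 12% therefore describes the cores, and leaves part of the sample unexamined.

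The aspirate comes from the same position and could share the cores' failures or be mostly blood. On the other hand, suction after cutting can collect loose cells from along the disrupted tracks. How many would it need to rescue? Just four of the 36 misses would be worthwhile for a test requiring no further puncture, and nothing in this trial excludes that. Repeat biopsy might rescue more, but it brings delay and another pneumothorax risk, typically around 20%, including for patients whose benign result was correct.

I am confident that the floor conclusion does not follow, though the gain from cytology is uncertain. Phase two should test adding aspirate cytology with a cell block, comparing cores alone against cores plus cytology within each patient, with false positives judged against final diagnosis. I would reserve enough unfixed aspirate for culture and PCR, and keep repeat biopsy as clinical care for unresolved lesions.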